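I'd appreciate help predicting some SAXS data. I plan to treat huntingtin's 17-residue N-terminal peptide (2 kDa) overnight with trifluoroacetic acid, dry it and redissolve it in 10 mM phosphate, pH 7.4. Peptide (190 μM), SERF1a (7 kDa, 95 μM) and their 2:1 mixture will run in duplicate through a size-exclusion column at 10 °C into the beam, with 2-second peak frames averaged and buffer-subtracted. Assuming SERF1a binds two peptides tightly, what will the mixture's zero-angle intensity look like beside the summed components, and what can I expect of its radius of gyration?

Zero-angle intensity scales with molar concentration times mass squared. The separate components give 95 × 7² + 190 × 2², or about 5,400, while the 11 kDa complex gives 95 × 11², or about 11,500. Aggregates would inflate this, but the column separates them from your peak, and tight binding at matched stoichiometry leaves little free material.

Expect roughly twice the summed intensity, after correcting each run for column dilution. The radius of gyration should be steady across the peak and exceed the peptide's, but it need not exceed free SERF1a's. That protein is largely disordered, so binding could compact it even as its mass rises.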